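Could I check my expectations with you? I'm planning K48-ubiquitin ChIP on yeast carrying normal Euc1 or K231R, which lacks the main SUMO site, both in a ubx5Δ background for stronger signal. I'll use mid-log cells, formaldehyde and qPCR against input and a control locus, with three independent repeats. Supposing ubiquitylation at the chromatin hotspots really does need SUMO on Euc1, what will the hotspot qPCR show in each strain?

The antibody recovers DNA crosslinked to proteins carrying K48 chains, so the signal reflects how fast chains are added at a site and how fast the modified proteins leave. Ubx5 helps Cdc48 extract those proteins, so deleting it lets them accumulate. On your hypothesis, SUMO on Euc1 acts earlier, by bringing in the ubiquitin ligase.

Could slowing clearance create a difference by itself, or hide one? Both strains share the deletion, and it can only preserve chains that have been made. To erase the contrast, residual ubiquitylation in K231R would have to fill the sites to the same ceiling as normal, which is unlikely with the main SUMO site gone. It could change the exact fold difference, but the direction should hold.

So with normal Euc1, expect strong hotspot enrichment over the control locus after normalising to input. With K231R, expect it to fall to or near background across your three repeats, perhaps with a little left from minor SUMO sites. The control locus should stay low in both.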